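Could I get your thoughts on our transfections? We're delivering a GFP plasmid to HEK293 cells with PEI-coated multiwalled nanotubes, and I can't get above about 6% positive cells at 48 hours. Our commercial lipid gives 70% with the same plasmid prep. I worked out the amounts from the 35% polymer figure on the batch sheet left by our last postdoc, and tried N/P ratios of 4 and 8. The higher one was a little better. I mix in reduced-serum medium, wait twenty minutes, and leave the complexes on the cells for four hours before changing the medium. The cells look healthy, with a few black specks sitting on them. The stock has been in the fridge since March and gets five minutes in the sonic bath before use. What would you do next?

I would try a much higher ratio with properly redispersed material. Your true N/P is probably lower than calculated, because the 35% may include water and surface groups, and some bound amines cannot reach the DNA. If that figure came from TGA in air or oxygen, it may also count nanotube carbon, since oxidised tubes may burn early along with their PEI coating. Healthy cells and improvement at 8 both suggest room to go up. The specks make aggregation the next suspect.

1. Redisperse an aliquot in water with a probe sonicator, pulsing on ice for two to five minutes, or use 30 minutes in a cool bath. Spin briefly to remove clumps and remeasure the concentration by absorbance or dry weight. Never sonicate after adding DNA.

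2. Run a gel retardation assay with 200 ng plasmid per lane at nominal N/P ratios of 0, 2, 4, 8, 16, 24 and 40. Free DNA at 8 confirms too little available polymer. Full retention at 4 points towards aggregation or poor endosomal escape.

3. Transfect at N/P 8, 16, 24 and 40, using 0.5 µg DNA per well of a 24-well plate at about 70% confluence. On the batch sheet figure, N/P 16 is roughly 3 µg of coated tubes per well. Include your lipid and free 25 kDa PEI at N/P 10, and check viability.

4. On the same plate, compare your usual mixing medium with 5% glucose, since salt encourages clumping. Add the DNA to the tubes, mix quickly and wait 10 to 15 minutes. Also try leaving the complexes on overnight in complete medium.

5. If DNA binds but expression stays low, add 100 µM chloroquine during the four hour exposure. A clear rise implicates endosomal escape, which a little free PEI may improve, although you will then need a matching control without tubes.

If the stock will not redisperse or bind DNA, make a fresh batch with 25 kDa branched PEI. For either batch, get the loading by nitrogen elemental analysis of washed, dried material against uncoated tubes and neat PEI. Even a good preparation may fall short of the lipid's 70%.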